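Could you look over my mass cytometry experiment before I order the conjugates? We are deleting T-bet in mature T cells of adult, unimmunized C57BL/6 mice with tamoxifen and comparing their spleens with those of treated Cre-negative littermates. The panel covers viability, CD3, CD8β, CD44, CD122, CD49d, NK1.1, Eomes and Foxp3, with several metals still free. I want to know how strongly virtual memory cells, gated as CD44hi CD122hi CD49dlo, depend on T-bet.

Give one free metal to anti-Ly49C/F/I/H, clone 14B11, and another to Helios. Whichever instrument reads it, your gate includes a substantial population of Ly49+ CD8 regulatory T cells, which Foxp3 will not reveal. They do not appear to need T-bet, so they can persist after deletion and hide much of the virtual memory loss. Littermate controls cannot cancel this, because the mixture changes with genotype.

1. Select live, single CD3+ CD8β+ events, followed by CD44hi and then CD122hi CD49dlo cells. Check whether deletion has shifted CD122 intensity.
2. Divide that population by Ly49, using naive CD8 cells as the negative reference and NK cells as the positive one.
3. Record each animal's Ly49+ fraction, f. Its virtual memory frequency is the gate frequency × (1 − f).
4. Compare genotypes for each subset separately, including cells per spleen.

Not every group sees this pattern, so verify that Helios is concentrated in your Ly49+ cells and see whether their numbers hold after deletion. Describe that subset as Treg-enriched, since it is not pure.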